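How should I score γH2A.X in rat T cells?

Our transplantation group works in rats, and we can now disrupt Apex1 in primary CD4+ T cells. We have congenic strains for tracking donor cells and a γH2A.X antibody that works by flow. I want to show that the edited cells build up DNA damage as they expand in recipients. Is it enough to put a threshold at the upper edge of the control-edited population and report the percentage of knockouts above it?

That threshold could report almost nothing in badly damaged cells. In mice, healthy expanding T cells are already strongly positive, and losing Apex1 lowers their staining while abasic sites and apoptosis increase. The mouse evidence is thin and reports from other labs are mixed, so treat this as a hypothesis to test in rats.

Start by asking what the enzyme does to the DNA strand and whether cells can proliferate without it. Apex1 makes an incision, and an abasic site has an intact backbone until that happens. Since γH2A.X arises from signaling at breaks and stressed forks, fewer incisions and fewer cycling survivors can both reduce it. Don't count on fork collapse to make up the difference. Your working prediction should be control above knockout.

Next, find the normal range in your species by comparing naive rat cells with cells activated for two days.

Then give each recipient equal numbers of distinguishable control and edited cells, loaded with a division dye. Collect lymph nodes at roughly five to nine days, adjusting for rat kinetics. For each animal, calculate R = knockout intensity / control intensity. The prediction is R < 1.

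Calculate R again among cells with the same division count and DNA content. If it returns to one, slower cycling is the probable explanation. If it stays low, weaker repair signaling gains support, although selective death may contribute.

Your damage claim needs its own assay, and this matters most. Sort each genotype by division at four to five days, extract DNA, and quantify abasic sites with an aldehyde-reactive probe. Look especially at cells past their second division. Add annexin V and cleaved caspase-3 around day five.

Finally, put Apex1 back. The full-length and redox-dead forms should rescue expansion and remove the lesions, and the endonuclease-dead form should fail.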